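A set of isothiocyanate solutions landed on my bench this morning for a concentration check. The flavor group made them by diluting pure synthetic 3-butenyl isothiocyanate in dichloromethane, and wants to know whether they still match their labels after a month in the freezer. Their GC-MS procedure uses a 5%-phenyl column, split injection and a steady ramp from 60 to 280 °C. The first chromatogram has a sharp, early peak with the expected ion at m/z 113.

Can I take that peak at face value? This compound can be an artifact when a sample contains sulforaphane, which produces it on heating in the inlet or column. For such samples, I would hold the oven at 150 °C and look for a hump ahead of the parent peak. These bottles were made from the pure synthetic compound, however, so there is no sulforaphane to decompose. The peak represents what is in the solution, and I will use the existing ramp.

I'll let the bottles reach room temperature while capped, then prepare fresh calibrants bracketing the labeled concentrations. Every vial gets the same concentration of internal standard and is closed promptly, because both solvent and analyte are volatile.

After a solvent blank, I'll run the calibrants and duplicate samples, ending with a check standard. I'll confirm identity by retention time and spectrum, read concentrations from the area-ratio curve and correct for dilution. For each bottle, I will report 100 × measured concentration / labeled concentration and flag anything outside the group's tolerance.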